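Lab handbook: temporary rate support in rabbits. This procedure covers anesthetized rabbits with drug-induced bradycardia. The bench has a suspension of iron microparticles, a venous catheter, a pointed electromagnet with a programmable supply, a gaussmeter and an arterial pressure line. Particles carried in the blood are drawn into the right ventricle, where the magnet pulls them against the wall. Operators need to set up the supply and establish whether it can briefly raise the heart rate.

The setting that matters most is a long, field-free pause in every cycle. Leaving some current on to save particles nearly eliminates capture. The likely explanation is that released particles loosen and hit the wall afresh, while pinned ones only press harder.

1. Map the field at the depth of the ventricle, because amperes do not transfer between coils. Starting values for rats are 0.2 T and 42 T/m, with 15 mg of roughly 8 µm iron. Their suitability for rabbits needs checking.
2. Apply steady current throughout injection and for another 30–60 seconds. Pulsing before the particles have gathered tends to give only scattered beats.
3. Change to square pulses at twice the collection current, with zero current between them. At 5 Hz, use 40 ms on and 160 ms off. Avoid ramps and sine waves, since excitation seems to require sudden deformation.
4. For slower rates, keep the pulse at 30–60 ms and extend the pause. At 3 Hz, for example, use 40 ms on and about 293 ms off. Long pulses with short gaps leave too little time for release.
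5. Measure the current to confirm that it reaches zero, and use a low-coercivity core so that little field lingers. Edge time is roughly inductance × current change / driver voltage, and about 20 ms is adequate.
6. Count arterial pressure beats locked to the pulses, because the coil distorts the ECG. Watch the coil temperature as well.
7. Accept fading, which probably reflects washout. Plan for seconds of capture, although larger hearts may sustain more. To check for loss, compare unwashed cryosections of hearts frozen before and after pacing with a magnet in place.
8. If another waveform never captures, return to brief, zero-baseline pulses without reinjecting. Restored capture shows that particles were there all along.

These settings rest on limited evidence and are not a proven optimum, so check any change against the pressure trace.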